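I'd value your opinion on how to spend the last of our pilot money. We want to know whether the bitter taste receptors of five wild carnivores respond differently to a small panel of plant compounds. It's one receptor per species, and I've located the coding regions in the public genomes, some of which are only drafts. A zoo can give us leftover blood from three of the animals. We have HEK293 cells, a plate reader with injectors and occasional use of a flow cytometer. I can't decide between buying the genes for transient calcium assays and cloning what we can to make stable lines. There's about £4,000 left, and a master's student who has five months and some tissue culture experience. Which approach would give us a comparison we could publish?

I'd buy all five genes and use transient assays. Cloning from blood covers only three species, and stable lines could consume half the student's time while adding expression differences between clones. They would only pay off for a much larger screen.

First confirm that the genes are orthologues, and check each sequence against raw reads, ideally from an independent project. Besides stops or frameshifts, look in the protein alignment for lost conserved residues or mismatches beside a gap. An assembly error that keeps the reading frame can still impair expression and pass for a species difference. Bitter receptor coding regions are intronless, so PCR and sequencing from the zoo blood can verify three cheaply.

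Order them codon optimised in one vector, with the usual N-terminal rat somatostatin receptor 3 export tag and an extracellular epitope for flow cytometry. Allow roughly £1,200 for constructs and £2,000 for reagents, keeping the rest spare. Cotransfect with Gα16-gust44, which couples them to calcium release, and assay with Fluo-4 after 24 to 48 hours.

While waiting, have the student establish the assay with human TAS2R16 and salicin. If fluorescence is weak on your reader, or the compounds fluoresce, switch to aequorin luminescence.

Aim to screen in month three, then run concentration curves on hits in at least three independent transfections. Include empty vector controls at every dose, as bitter compounds can trigger calcium signals themselves. A publishable comparison needs EC50s, maximal responses and surface expression together, since a silent receptor may simply have failed to reach the membrane.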